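An assay that needs two things to happen cannot tell you, when it reads negative, which of them failed.

Young brain organoids, for instance, contain an enzyme that converts the thyroid hormone T4 into T3. Their culture medium may show no T3, possibly because the cells hold or destroy it, while disrupted tissue reveals the conversion. Sampling medium tests the product's survival and release as well as its formation.

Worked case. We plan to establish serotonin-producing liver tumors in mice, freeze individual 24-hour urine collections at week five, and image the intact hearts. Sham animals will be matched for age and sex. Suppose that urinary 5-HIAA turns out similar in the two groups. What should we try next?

Here too a single number reports on successive events, so a shortfall in the second can conceal the first. Tumors must make serotonin, and the mouse must then turn it into 5-HIAA, just as the organoid must release its T3. Some serotonin may be glucuronidated instead, although this explanation is untested. Rebuilding the cell line now could waste a working model.

Near-control 5-HIAA can accompany substantial right heart valve remodeling, so measure serotonin itself. Unlike the organoid assay, this needs no disrupted tissue. Thaw the stored urine, centrifuge it, acidify to pH 2–3 and use HPLC with electrochemical detection. Compare ln(serotonin/creatinine) with shams. Since evidence across laboratories is mixed, confirm that your values are raised and follow tricuspid and pulmonary valve volumes, with the left valves spared.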